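What else could move this score? In perception tests, one rule for sorting flashed items can beat another simply because its least visible items share an answer. Observers probably learn to give that answer whenever they see nothing.

In food science, a heated lentil gel can yield easily under compression, probably because it contains air pockets, and be misread as having a weak protein network. Both comparisons mistake a side property for the one under study.

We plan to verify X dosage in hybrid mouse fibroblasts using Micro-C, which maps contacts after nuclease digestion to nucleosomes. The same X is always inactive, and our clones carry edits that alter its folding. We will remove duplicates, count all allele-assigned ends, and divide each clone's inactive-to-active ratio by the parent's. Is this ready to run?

Our samples differ in a second property that could feed the readout and so masquerade as the first. Folding matches visibility and air pockets, while dosage matches processing and network strength. In DNase Hi-C, cis pairs, those within a chromosome, exaggerate the inactive X, probably through folding. Micro-C may also report false gains, though that remains a suspicion.

Revise the plan first. The parent is an unreliable correction, because edited clones can have greater inflation. Count only pairs joining different chromosomes, except those joining the two Xs, and normalize each library to its own balanced autosomes. Calculate the cis ratio separately, and check both against genomic DNA. If the artifact carries over, only the cis ratio should run high.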